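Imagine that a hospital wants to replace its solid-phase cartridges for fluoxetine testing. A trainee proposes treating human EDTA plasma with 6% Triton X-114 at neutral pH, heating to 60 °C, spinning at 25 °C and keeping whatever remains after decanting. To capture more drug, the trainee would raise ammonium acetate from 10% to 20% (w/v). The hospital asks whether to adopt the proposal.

**What could decanting miss?** At 20% salt, the surfactant can settle between two aqueous layers. Pouring removes only the upper one, leaving the extract diluted and its volume overstated.

**What if the extra salt were indispensable?** Count the layers first. Drawing off any bottom aqueous layer by microsyringe is the leading option, with a decanted-only tube to show whether it helps.

**Which level should the hospital adopt?** Doubling the salt recovers only about a tenth more antidepressant on average. Keep 10%, which gives two layers, and decant.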